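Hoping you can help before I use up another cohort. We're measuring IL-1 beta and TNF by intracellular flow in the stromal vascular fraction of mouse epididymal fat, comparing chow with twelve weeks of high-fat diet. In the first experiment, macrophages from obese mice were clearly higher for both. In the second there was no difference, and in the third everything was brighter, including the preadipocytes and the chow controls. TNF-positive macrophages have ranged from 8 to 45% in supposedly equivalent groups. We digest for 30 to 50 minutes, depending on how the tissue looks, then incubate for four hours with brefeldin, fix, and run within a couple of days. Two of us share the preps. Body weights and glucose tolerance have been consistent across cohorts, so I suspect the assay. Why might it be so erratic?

The likeliest cause is variable activation during digestion. Collagenase can contain endotoxin, and warm, damaged tissue induces both cytokines, which your four-hour incubation then captures. Digesting by eye also risks treating obese and lean fat differently.

Use one low-endotoxin lot of collagenase and BSA, with fixed conditions, such as 1 mg/ml, 5 to 10 ml per gram and 30 minutes at 37°C. Include brefeldin from the start of digestion, and have each person process both diets side by side.

Experiment three could also reflect staining or instrument drift. Check your existing files: brighter unstained cells suggest autofluorescence, storage or settings, while brighter isotypes alone suggest sticking. Use Fc block, fixable viability dye and fluorescence-minus-one controls for each diet, since lipid-laden macrophages are more autofluorescent. Wash out the fixative after 20 minutes and acquire at a fixed interval.

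Before committing a cohort, split pooled minced fat from spare mice between both operators and 30 versus 50 minute digests. Fix aliquots immediately and after four hours, including an LPS control. Signal that tracks digest time or operator implicates the prep.

Also snap-freeze some fat from every mouse for qPCR or ELISA, as a fallback free of digestion artefacts. Your IL-1 beta stain mostly measures the precursor, so it cannot establish secretion.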